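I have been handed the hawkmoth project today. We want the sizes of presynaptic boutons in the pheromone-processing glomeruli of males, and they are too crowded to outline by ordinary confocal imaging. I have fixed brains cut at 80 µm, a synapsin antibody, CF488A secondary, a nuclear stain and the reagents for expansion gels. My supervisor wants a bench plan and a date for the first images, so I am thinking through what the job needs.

Brightness is my main worry. Gelation and digestion will cost me fluorescence, and a 3.3-fold expansion will thin out what is left roughly 36 times. My instinct says that antibodies are wasted on protease-treated tissue, but that instinct is unreliable. Some epitopes may survive and become more exposed, and anchored pieces of primary may still take up secondary. A second staining can help a great deal, so I will add at least four days to the date I promise.

First I will stain for synapsin and nuclei, holding back one unexpanded section per moth. I will anchor the others overnight in 0.1 mg/ml Acryloyl-X, set the gels at 37 °C for 2–2.5 hours, and leave them overnight in 8 U/ml proteinase K at room temperature.

Then comes the part that matters most. Once PBS has washed the enzyme away, I will repeat the primary exactly: 1:50 in PBS, 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C. After washing, I will repeat the secondary at 1:250 in PBS and 1% goat serum, also for two days at 4 °C. Only after another wash will I expand, changing the water six times at 15-minute intervals.

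I cannot assume fourfold swelling. For each specimen I will average ten nuclear diameters of one cell type, divide by the equivalent unexpanded mean to get E, and divide bouton lengths by E. To check distortion, I will align before-and-after images of one nucleus with a similarity transform and map the residual with a B-spline. I will also check labelling through the depth.

The benefit rests on qualitative honeybee observations, so my first brain will supply once-stained, fully restained, secondary-only restained and never-primary gels. I will compare background-subtracted intensity times E³ at matched settings and depths. If full restaining beats secondary alone, fresh primary is probably contributing. If I gain only background, or one round is bright enough, I will omit the repeat.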